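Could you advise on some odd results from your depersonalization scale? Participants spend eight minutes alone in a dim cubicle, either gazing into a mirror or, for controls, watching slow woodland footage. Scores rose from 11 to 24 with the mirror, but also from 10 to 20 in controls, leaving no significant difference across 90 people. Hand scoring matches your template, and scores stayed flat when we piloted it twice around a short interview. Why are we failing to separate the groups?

Your control is probably inducing depersonalization too. Passively watching nature footage alone in dim light can itself produce detachment, particularly at average or high trait dissociation, so you are effectively comparing two inductions. Your hand scoring and flat pilots make scoring errors or simple retesting unlikely.

Give controls eight minutes of something active, such as reading a neutral factual article or doing easy puzzles. Reading isn't guaranteed to be inert and can still raise absorption, so score any absorption items separately. First pilot that task in both bright and dim conditions alongside the woodland footage, with about ten people each, to see whether the room or the activity is responsible. If depersonalization stays flat in the dim version, use it to keep lighting matched. If everything rises, fall back on your interview.

Analyze final scores adjusted for baseline. The mirror's extra three points could be real, but detecting them would probably take a much larger sample.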